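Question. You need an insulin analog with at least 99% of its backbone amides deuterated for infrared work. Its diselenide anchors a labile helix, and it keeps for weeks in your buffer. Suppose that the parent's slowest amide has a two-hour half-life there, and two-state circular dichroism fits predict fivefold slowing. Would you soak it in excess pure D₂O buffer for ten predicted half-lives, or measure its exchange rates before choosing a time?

Model answer. The prediction imposes one transition on a protein that may have several, so local effects can be counted in the global energy. Probably for this reason, securing a labile helix can produce a large apparent gain with little slowing of the core. That may well happen here, and would matter if we wanted the stability.

However, we only need exchange to finish. Ten predicted half-lives is 100 hours, leaving about 0.1% of the original hydrogen at the slowest site. If the gain is overstated, exchange finishes sooner, and the protein tolerates the wait. Soak for 100 hours without measuring rates.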